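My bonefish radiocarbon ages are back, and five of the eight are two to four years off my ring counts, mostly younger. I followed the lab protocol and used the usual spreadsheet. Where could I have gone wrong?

You may have done nothing wrong. Assuming these fish hatched after the bomb peak, Δ14C falls only about 2 to 3‰ a year, so measurement error and reference scatter easily move an age by two to four years. Only the lean towards younger ages needs explaining, and with eight fish it could be chance.

First, plot Δ14C against counted hatch year over the reference curve and its 95% prediction band. Check that the spreadsheet uses the right capture years and the same decay correction for samples and reference. If the points fit and the mean residual is within about 2.4 standard errors of zero, report no detectable bias.

If they sit consistently low, I'd suspect the reference, so find out which one the spreadsheet uses. Even a tight coral curve can lie above what local fish record, making hatch years too late and ages too young. Inshore nurseries can also receive old carbon from groundwater. Run four or five local juveniles of known hatch year and adjust the curve if they are low too. Dated edges of archived adult otoliths can also test the curve, though they won't reveal a nursery effect.

Next comes coring too wide, which adds later material and makes fish look younger. See whether the heavier cores have the larger offsets, and if so, mill the second otolith within the first annulus, using a juvenile otolith as a template.

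Finally, you could be counting checks as annuli, especially if the gap grows with age. A blind second reading is cheap, so get one before buying more analyses. If doubt remains, oxytetracycline marking tests ring formation directly.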